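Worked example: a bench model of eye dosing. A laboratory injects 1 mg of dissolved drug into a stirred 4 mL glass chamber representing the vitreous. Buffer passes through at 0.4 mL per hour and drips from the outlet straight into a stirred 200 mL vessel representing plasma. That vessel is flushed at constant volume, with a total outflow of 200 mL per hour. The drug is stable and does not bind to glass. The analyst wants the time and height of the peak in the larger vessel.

Use the ordinary direct-transfer model, with first-order input and first-order elimination. In a living eye, drug leaving the vitreous may spend hours in an intermediate stage before reaching blood, and a transit compartment may be needed to capture the later, lower peak. Here the outlet drips straight into the receiving vessel. There is nowhere for drug to wait, so departure from one chamber is arrival in the other.

First, obtain each rate constant by dividing flow by volume. The small chamber has k1 = 0.4/4 = 0.1 per hour, equivalent to a half-life of about 7 hours. The receiving vessel has ke = 200/200 = 1 per hour.

Second, write the concentration in the receiving vessel for dose D and volume V:

c(t) = (D/V)·[k1/(ke − k1)]·[exp(−k1·t) − exp(−ke·t)]

Third, calculate the time of the maximum:

Tmax = ln(ke/k1)/(ke − k1)

This gives ln(10)/0.9, or about 2.6 hours.

Fourth, substitute that time into the concentration equation. Since D/V is 5 micrograms per mL, the predicted maximum is about 0.39 micrograms per mL.

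Fifth, choose samples that cover the rise, peak and decline. Suitable times are 0.5, 1, 2, 2.5, 3, 4, 8, 16, 24 and 42 hours, the last being about six half-lives of the small chamber.

Finally, overlay the measurements on the prediction. The tail should halve about every 7 hours, because the slower process controls it. Total area should approach dose divided by outflow, or 5 microgram-hours per mL. If either is off, inspect the pump rates, mixing and delivered dose.

Agreement in this apparatus does not establish peak timing in animals. Findings on ocular delay are limited and conflicting, so anyone carrying the prediction over to a living eye should check it with both early and late plasma samples.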